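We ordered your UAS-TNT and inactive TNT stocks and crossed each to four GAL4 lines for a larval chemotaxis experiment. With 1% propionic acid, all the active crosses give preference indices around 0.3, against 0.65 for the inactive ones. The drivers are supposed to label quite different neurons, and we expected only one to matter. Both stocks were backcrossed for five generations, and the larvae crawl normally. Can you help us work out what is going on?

My best bet is that the active UAS-TNT stock is reducing attraction without any GAL4. Four unrelated drivers giving the same deficit points to what they share, and normal crawling doesn't exclude a sensory defect.

The cause is uncertain. It could be leaky toxin, which inactive TNT can't control for, or the insertion site or linked background, since five backcrosses retain the insertion and plenty of flanking DNA. Less likely, all four drivers share expression in neurons that matter.

Cross each TNT stock to your backcrossing strain and test those larvae alongside each GAL4/+ and your existing crosses. Aim for 20 plates per genotype, scored blind over several days. If active TNT/+ scores about 0.3, the stock explains the deficit, and your candidate neurons remain untested. If it scores about 0.65, as do the GAL4/+ controls, cross the drivers to UAS-GFP and look for overlap, especially in the head sense organs.

If the stock is responsible, stronger odor may overcome the deficit. Pilot the controls at several concentrations, including 5%, and choose the lowest where all are robustly and similarly attracted. Then retest, requiring silenced larvae to fall below both active TNT/+ and their inactive cross. Your unrelated drivers should now respond normally. Limit conclusions to that dose, since others may use different pathways.

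If no dose works, an independent TNT insertion may avoid both leak and linkage. Test it without a driver first. RT-PCR on driverless larvae, with a no-RT control, can support leak. Otherwise, use Kir2.1, or shibire-ts at about 32 °C for an acute block, each with both parental controls. Set up the Kir2.1 crosses now to save a generation.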